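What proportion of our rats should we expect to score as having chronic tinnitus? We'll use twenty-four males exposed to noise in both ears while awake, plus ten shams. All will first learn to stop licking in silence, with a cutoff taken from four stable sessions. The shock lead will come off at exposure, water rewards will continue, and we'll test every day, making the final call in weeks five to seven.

Probably most or all of them, along with your shams.

You are assuming that a trained response will hold for weeks with nothing enforcing it. But animals track what their actions currently bring, and one that is no longer punished for something grows steadily less reluctant to do it. Taking off the lead makes every silent trial a chance to learn this. Shams that managed one lick or fewer per trial can reach several, so crossing the cutoff will no longer tell you which rats have tinnitus.

Leave the lead attached, and run exactly the schedule and current used at baseline. The shock should last one second and be just sufficient to break spout contact. Deliver it for at most half of silent licks, exempt the first two seconds, and stop at two per preceding band and ten per session. This is enough to keep controls suppressed, yet mild enough for tinnitus-like licking to survive. On limited evidence, you can then expect nearly all exposed rats to be positive at first and about half to remain so in weeks five to seven, with shams staying within the cutoff.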